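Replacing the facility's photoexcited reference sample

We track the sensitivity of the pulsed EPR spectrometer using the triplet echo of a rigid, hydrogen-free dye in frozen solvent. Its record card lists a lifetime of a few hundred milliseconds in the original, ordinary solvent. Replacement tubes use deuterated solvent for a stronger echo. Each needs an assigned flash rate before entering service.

Copying the previous rate is customary, but it may leave triplets undecayed. Solvent deuteration alone can remove roughly 1 s⁻¹ from a total of only a few per second.

1. Allow initially for a lifetime one-third longer, so the acquisition captures the tail.
2. Measure the slow echo decay after spin thermalization over at least five expected lifetimes, because that allowance rests on limited evidence.
3. Set f ≤ 1/(4.6τ), with the measured τ in seconds, to hold carryover to about 1%.
4. Record the solvent's isotopic composition, because the lifetime can depend on it.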